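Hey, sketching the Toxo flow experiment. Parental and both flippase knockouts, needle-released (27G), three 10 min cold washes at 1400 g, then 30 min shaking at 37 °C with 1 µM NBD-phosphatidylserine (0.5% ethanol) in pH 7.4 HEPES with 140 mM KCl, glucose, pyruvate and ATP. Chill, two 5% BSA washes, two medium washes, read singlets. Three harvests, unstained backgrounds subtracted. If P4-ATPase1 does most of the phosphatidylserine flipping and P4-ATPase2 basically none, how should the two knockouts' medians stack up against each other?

The obvious expectation is that the P4-ATPase1 knockout comes out dimmer. BSA pulls NBD-phosphatidylserine out of the outer leaflet, so what you read is mostly probe that got inside. Removing the main flippase should cut that protected pool, while removing one that doesn't handle phosphatidylserine should leave it about where it was.

What could undo that is membrane damage, since you have no viability dye in there. A leaky parasite lets probe reach its internal membranes without a flippase, so a particularly fragile knockout could look misleadingly bright. To erase or reverse a large difference in medians, though, damaged parasites would have to make up a big share of the singlets, approaching half. A small bright tail can drag a mean a long way, but it only nudges a median.

I don't see that much damage coming from this handling. Release through a 27G needle and spins at 1400 g are routine for tachyzoites. They'll be outside host cells for roughly two hours, mostly cold, and their one warm half hour is in a buffered, potassium-rich medium that resembles host cytosol and supplies energy substrates. Neither 0.5% ethanol nor 1 µM probe should permeabilise them, and BSA washes are gentle. All three lines get the same treatment, and nothing you've described suggests that either mutant would fall apart under it.

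So the straightforward reading holds. The P4-ATPase1 knockout's background-subtracted median should be clearly below the P4-ATPase2 knockout's across your three harvests, with the P4-ATPase2 knockout close to parental. Expect the dim one to stay somewhat above unstained, because other uptake routes and a little unextracted probe will leave some signal.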